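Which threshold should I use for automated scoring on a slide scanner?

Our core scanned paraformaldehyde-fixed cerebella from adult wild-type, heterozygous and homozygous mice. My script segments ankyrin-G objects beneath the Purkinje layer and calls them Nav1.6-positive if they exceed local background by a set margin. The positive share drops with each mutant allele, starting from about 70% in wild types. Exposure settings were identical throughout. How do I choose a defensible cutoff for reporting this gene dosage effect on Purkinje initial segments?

Best answer: No cutoff can recover channel that the stain missed. With paraformaldehyde or a weak antibody, segments containing Nav1.6 can sit at background, probably through epitope masking and low signal. Identical exposures do not make that error equal across genotypes. Better staining could bring all three groups close to 100%, so you cannot yet claim lower levels. Your mask may also be collecting other cells' initial segments, because the granule layer is full of ankyrin-G.

Start with fresh tissue. Flush with PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and leave the brains in this fixative overnight. Move them through 10% and then 30% sucrose, overnight each. Embed in OCT, freeze, and cut at 20 µm.

Rehydrate the sections and block for two hours or more with 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer. Try several Nav1.6 antibodies and dilutions on wild types, because glyoxal will not rescue every reagent. Incubate your choice alongside anti-Kv1.2 in the blocking solution overnight at room temperature. Apply secondaries for two hours, with three ten-minute washes on either side, and coverslip.

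Next, rebuild the mask around Kv1.2. It marks the pinceau, the basket cell terminals enclosing each Purkinje initial segment, so look for Nav1.6 in the axon running through it. Inspect all three genotypes to make sure pinceaux are present. Have the script return 100 × positive segments / Kv1.2-located segments per mouse. If wild types remain well below 100%, keep improving detection before examining dosage.

The evidence does not separate the fixative's effect from the antibody's. Scanning both fixations with one antibody and one mask would show its effect in your hands. Finally, a positive call says little about channel quantity, and only recording will test function.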